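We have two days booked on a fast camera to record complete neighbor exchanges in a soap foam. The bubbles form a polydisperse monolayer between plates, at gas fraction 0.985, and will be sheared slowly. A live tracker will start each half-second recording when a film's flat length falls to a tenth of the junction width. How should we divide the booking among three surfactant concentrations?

The schedule depends on a trigger placed just short of where geometry says the event should begin. That works only if the approach is gradual, and a slowly loaded material can still contain parts that move suddenly.

In dense, confined emulsions, even non-adhesive ones, a contact can collapse abruptly with about one junction width of flat length remaining. Nobody knows why, so I can only suspect it in your foam. If it happens, your tracker will fire late or miss the film altogether. You would lose the beginning of each exchange and underestimate its duration.

Give the first morning to testing whether the junctions really meet before rapid motion starts. Record continuously into a rolling buffer, saving the frames before each exchange. For many events at each concentration, plot flat length in junction widths against time, and find where shrinkage accelerates. Repeat at another frame rate and shear rate. Start with the trigger comfortably above one junction width, then reset it from the foam's own onset, keeping the buffer. Divide the remaining time equally once the clips show slow shrinkage ahead of every collapse.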